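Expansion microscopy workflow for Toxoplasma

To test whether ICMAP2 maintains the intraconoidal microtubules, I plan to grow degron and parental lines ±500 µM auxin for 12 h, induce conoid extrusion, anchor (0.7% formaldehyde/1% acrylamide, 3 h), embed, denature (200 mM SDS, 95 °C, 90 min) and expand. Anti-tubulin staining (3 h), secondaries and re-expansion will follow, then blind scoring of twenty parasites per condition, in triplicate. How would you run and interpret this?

The intraconoidal microtubules are a closely apposed pair, only about 350 nm long, inside a conoid that is itself made of tubulin. Could its signal hide them? Roughly fourfold expansion gives an effective lateral resolution of about 60–70 nm on a confocal, against a conoid several hundred nanometres across. The pair will usually merge into one rod, but that rod should be distinguishable from the wall, which is all you need to score its presence, length and position.

I would run the workflow as written. The light anchoring and hot SDS are normal for this method and allow the cytoskeleton to expand evenly while the gel holds its proteins in place. Process all four conditions together, measure each gel's expansion factor, and collect z-stacks through the whole apex. Choose extruded conoids in side view before examining their contents, then score the rod as normal, shortened, displaced or absent. Confirm ICMAP2 depletion in parallel, and compare the three replicate percentages. Sixty parasites per condition is ample for a strong phenotype.

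Loss or displacement confined to the auxin-treated degron line, with the conoid and subpellicular microtubules intact, would show that ICMAP2 is needed for the pair's integrity or positioning. Twelve hours includes cell division, so that conclusion covers assembly as well as subsequent upkeep. Normal rods despite good depletion would mean ICMAP2 is dispensable for their presence and gross arrangement.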